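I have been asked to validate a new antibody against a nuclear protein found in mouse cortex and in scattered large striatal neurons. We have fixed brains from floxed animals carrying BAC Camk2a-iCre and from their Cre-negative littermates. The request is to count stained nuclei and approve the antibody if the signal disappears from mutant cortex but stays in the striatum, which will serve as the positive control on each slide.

Before I accept that criterion, I need to know what those large neurons are. If they are cholinergic, a good antibody could fail my test. Despite its reputation as a projection neuron driver, this line recombines in roughly 80% of striatal cholinergic interneurons.

I'll co-stain control sections for choline acetyltransferase (ChAT) to get f, the share of antibody-positive cells that are cholinergic. I also need sections from a Cre reporter cross to get r, the share of ChAT cells that have recombined. Mutants should keep about 1 − f × r of the control count, provided other expressing cells are spared and old protein has cleared. With f near 1 and efficient deletion, I should expect 80–90% fewer stained nuclei.

I'll count ChAT cells per square millimeter too, since normal density would show that the neurons are still there. The expected loss rests on little evidence, all from young rostral dorsal striatum, so our own reporter counts matter. For the positive control, I'll mount a Cre-negative section on every slide.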